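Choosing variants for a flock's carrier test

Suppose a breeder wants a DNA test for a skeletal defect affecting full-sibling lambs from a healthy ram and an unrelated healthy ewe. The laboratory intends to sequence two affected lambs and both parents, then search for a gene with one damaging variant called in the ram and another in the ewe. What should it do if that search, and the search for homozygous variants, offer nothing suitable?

An empty result does not exclude compound heterozygosity. When a parent's allele goes unreported, this search rejects the right gene even though both lambs have both variants called.

Repeat the selection using just the lambs. Retain genes with at least two shared heterozygous variants, each rarer than 1% in sheep, counting splice-region changes and genes of no known disease relevance.

Then trace each variant to a parent, without discarding pairs in which one traces to neither. Try viewing the ram's and ewe's reads at those positions, since an unlisted allele is sometimes visible. Use Sanger sequencing to confirm transmission, and RNA to test any predicted splice defect.

Experience with human exomes need not predict how often a sheep pipeline drops alleles. To check yours, review parental reads at all well-supported rare variants shared by the lambs and called in neither parent. If a parent unmistakably carries one, remove the strict parental requirement from routine use.

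Keep the case open through this reanalysis, and base the carrier test on both alleles once they are confirmed.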